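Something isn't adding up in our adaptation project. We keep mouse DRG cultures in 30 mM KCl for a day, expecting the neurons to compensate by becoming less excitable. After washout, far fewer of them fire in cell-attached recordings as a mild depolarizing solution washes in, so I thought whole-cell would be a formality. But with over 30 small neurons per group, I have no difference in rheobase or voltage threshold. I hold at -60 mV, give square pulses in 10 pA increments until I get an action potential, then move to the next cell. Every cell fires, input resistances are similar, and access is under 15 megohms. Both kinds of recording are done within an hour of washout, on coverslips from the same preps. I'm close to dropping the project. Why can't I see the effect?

You are probably missing the effect by using only square pulses and stopping at the first spike. Prolonged depolarization can reduce sodium current in these neurons, but an abrupt step can outrun inactivation and still trigger one spike at a normal rheobase and threshold. A solution washing in depolarizes slowly enough to inactivate sodium channels, which is probably why your treated cells stay silent there.

On your next prep, add one-second ramps from -60 mV in every cell, raising the peak by 10 pA per sweep until it fires reliably or you reach 1 nA. Keep the duration fixed, since slope matters. Make ramp rheobase and the fraction responding your main outcomes. A cell that fails on ramps but fires to a step is a result, so score it as above the ceiling, because dropping it understates the effect. Then repeat the comparison among responders only.

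Also continue with one-second steps to four times rheobase, about ten seconds apart, since differences may appear only at the highest multiples. Plot spike count against current, and compare maximum counts and the proportion of cells that fire only once. Fewer spikes on steps would indicate impaired repetitive firing, while failure mainly on ramps would indicate accommodation. You can check your existing traces today for a shorter spike half-width and fall time, which can change even when upstroke and overshoot look normal.

A less likely possibility is that holding at -60 mV cancels the difference. Resting potential usually recovers quickly after washout, but if treated cells rest more negatively, a mild stimulus could leave them below threshold. Compare the holding currents you already have, and if they differ, run the new protocol both at rest and at -60 mV.

Less likely still, whole-cell dialysis is removing the adaptation. Suspect that if a difference fades over the first few minutes after break-in, and switch to perforated patch with amphotericin. Alternate the groups and log time since washout too, since recovery could begin within your hour.

If everything still matches, apply your mild depolarizing solution in current clamp with no holding current. That reproduces the assay that worked and shows whether treated cells depolarize less or reach the same voltage without firing. I wouldn't drop the project, since your cell-attached result is evidence of reduced excitability and two or three more preps should tell you where to look.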